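A quick look at a mutant fruit fly can wrongly clear it of sperm defects. The tiny cones that separate bundled sperm may travel normally while leaving many without their own membranes, as electron microscopy reveals. A process can show its familiar outward sign without delivering its product.

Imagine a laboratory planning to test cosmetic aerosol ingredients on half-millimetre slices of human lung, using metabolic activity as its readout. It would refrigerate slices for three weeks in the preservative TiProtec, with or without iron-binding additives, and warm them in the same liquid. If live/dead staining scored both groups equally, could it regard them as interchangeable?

Here too, something visible is vouching for something unmeasured, which can fail independently. An unbroken cell membrane is the travelling cone, and active metabolism is the finished sperm. Equal scores could lead the laboratory to pool strong and weak tissue, then attribute the differences to its ingredients.

As it happens, the groups do differ. The additives, deferoxamine and LK 614, make little difference to metabolism at two weeks, but roughly halve it at three and reduce it fivefold at four. The evidence comes from few donors, and the proposed explanation, iron starvation, is unproven.

The laboratory should leave both additives out for storage this long, and verify that decision with a metabolic test, because staining misses the loss. That means storing each donor's tissue both ways for the full three weeks, warming it for three hours at 37 °C, and comparing its conversion of Alamar Blue dye with the fresh value.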